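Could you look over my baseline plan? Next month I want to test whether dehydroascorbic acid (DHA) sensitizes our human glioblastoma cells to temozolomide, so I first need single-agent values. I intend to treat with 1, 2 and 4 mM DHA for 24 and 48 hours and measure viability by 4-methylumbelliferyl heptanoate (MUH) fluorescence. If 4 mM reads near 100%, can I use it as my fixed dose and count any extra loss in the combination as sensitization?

That baseline could make DHA's own effect look like sensitization. Glioblastoma wells exposed to 4 mM DHA for a day can hold as little as about half the control protein by sulforhodamine B (SRB) staining, yet look almost untouched by MUH. Waiting 48 hours sharpens the SRB effect and leaves MUH nearly flat.

Build both readouts into your baseline plates. After a phosphate-buffered saline (PBS) wash, give the cells an hour at 37 °C in 100 µg/mL MUH, using medium free of serum and phenol red, and read at 460 nm. Go straight to two cold PBS washes, fix those wells in 10% trichloroacetic acid for 30 minutes at 4 °C, and stain with SRB.

Convert each readout to a percentage of its untreated control. Wherever SRB falls beyond replicate scatter and MUH does not, report both and take SRB as the baseline. Include 1 and 2 mM, since it isn't established whether the gap reaches lower doses. Then carry SRB into the temozolomide plates, and judge the combination against single-agent values from that same stain.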